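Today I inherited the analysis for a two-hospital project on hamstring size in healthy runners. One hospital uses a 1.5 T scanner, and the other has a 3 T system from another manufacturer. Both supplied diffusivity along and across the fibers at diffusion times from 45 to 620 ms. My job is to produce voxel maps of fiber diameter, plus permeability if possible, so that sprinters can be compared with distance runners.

Using axial diffusivity as the barrier model's free diffusivity, D0, would look consistent across hospitals. Yet it would probably overshoot at both, making fibers seem thinner and more permeable. I can't simply borrow the usual 0.9 multiplier either, since it comes from a single scanner and lacks tissue confirmation.

Each site therefore needs a calibration. I'll fit region-averaged radial curves with D0, membrane time τ and density ζ all floating. Dividing D0 by the axial mean, omitting 45 ms and anything else up to 50 ms, gives the site's multiplier. That times each runner's axial mean becomes their D0. The same fits tell me whether 350–750 ms suitably bounds τ.

Voxel estimates will be median best matches across 100 random 1,000-curve dictionaries, with ζ spanning 0.1–3 and independent, site-matched noise.

I'll compare diameters, 2√(D0·τ)/ζ, within sites and see whether rankings withstand ±10% changes in D0. Even blind parameter draws look anatomical, so I'll plot those alongside. Permeability stays out of the conclusions, because it would mainly encode my D0 and τ choices.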